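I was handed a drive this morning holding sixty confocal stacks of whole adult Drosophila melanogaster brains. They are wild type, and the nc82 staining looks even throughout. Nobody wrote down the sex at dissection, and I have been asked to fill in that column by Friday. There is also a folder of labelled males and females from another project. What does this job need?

I should read the protocerebrum first, straight from the raw slices. Males have a thicker arch above the central complex, an expanded ring around the mushroom body peduncle, a bigger lateral junction between them and a larger pars intercerebralis region. My instinct was to compare the DA1 glomerulus, but its signal is weaker, so it will only support my calls. Seeing these regions takes no registration. I'll study some labelled brains at matched depths and score the others blind. I should get virtually all of those right before starting the sixty.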